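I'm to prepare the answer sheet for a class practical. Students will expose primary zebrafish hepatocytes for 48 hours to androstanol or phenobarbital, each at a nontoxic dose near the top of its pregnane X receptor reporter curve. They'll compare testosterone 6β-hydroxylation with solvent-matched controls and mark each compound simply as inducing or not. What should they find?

Solvent effects are the obvious worry, but the matched controls cover those.

More interesting is that I'm forecasting one cell's behaviour from another's. Different cells can handle a compound differently, so a large response in the first may be modest in the second. That happens with this pair: androstanol leads in the reporter, yet millimolar phenobarbital gives roughly twice its activity in hepatocytes, perhaps because they break down the steroid.

To spoil my answer, though, that reversal would need a question about which compound does more. The students compare each only with its control, and both induce. The reporter is unreliable about the order of the maxima, but it does locate the active concentrations, which is all this exercise needs. I'll keep the doses as they are and put "induces" beside both compounds.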